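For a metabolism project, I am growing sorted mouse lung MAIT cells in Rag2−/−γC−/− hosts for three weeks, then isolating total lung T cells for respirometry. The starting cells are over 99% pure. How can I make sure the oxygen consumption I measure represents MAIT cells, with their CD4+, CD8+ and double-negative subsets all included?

Give the hosts anti-CD4 and anti-CD8, 0.1 mg each intraperitoneally, two days after transfer and again on day 5 or 6, then stop. Otherwise, rare conventional T cells can grow into something like a tenth of your sample.

Sharing those markers does not doom your MAIT subsets. Once the graft has expanded, its frequency and composition are largely preserved, while the contaminants are undetectable.

Evidence is limited and does not cover metabolism, so first compare counts, subsets and respiration of tetramer-sorted cells from treated and untreated hosts.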